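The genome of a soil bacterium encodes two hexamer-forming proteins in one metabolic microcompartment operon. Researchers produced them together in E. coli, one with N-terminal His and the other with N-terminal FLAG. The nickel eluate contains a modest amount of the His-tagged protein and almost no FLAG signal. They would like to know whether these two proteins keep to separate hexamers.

Only one tag arrangement has been tried, and it labels both subunits at the same end. To see why that matters, follow the partner to the blot. The bait must remain intact and soluble, the subunits must mix, the resin must capture them, and the partner's epitope must be detected. The signal is roughly the product of these efficiencies, so any small factor can mimic failure to mix.

Tag position can alter this product. Synechocystis CcmK3 and CcmK4 give weaker signals with same-end tags, for reasons not established. Whether these soil proteins behave similarly must be tested.

Two positions on each of two proteins give four arrangements: N/N, N/C, C/N and C/C. Check each tagged subunit alone for extra bands and solubility, retaining insoluble ones in case the partner rescues them. Then co-express all four arrangements side by side. Add His-tagged bait co-expressed with FLAG-tagged bait, which supplies the signal for efficient mixing. Choose the arrangement with abundant, intact bait and the most partner. Blank lanes count against mixing only when bait is recovered and the control works.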